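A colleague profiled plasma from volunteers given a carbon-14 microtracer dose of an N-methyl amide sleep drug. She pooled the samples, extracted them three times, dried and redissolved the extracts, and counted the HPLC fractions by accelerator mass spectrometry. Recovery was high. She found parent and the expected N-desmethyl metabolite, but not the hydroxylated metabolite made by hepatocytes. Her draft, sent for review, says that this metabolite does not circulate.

Such profiles record whatever carries the label after workup. During extraction and drying, an N-hydroxymethyl metabolite can lose formaldehyde and join the expected N-desmethyl peak, leaving recovery unchanged. Her conclusion is therefore premature.

She should thaw untouched plasma, precipitate the protein once in the cold, skip evaporation, and promptly run high-resolution LC-MS beside the original extract. She should seek parent plus 15.995 Da, confirming retention time and fragments. If the metabolite appears only in fresh plasma, it circulates, unquantified, and the desmethyl peak may include it. Until then, she should write "not detected in processed extracts."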